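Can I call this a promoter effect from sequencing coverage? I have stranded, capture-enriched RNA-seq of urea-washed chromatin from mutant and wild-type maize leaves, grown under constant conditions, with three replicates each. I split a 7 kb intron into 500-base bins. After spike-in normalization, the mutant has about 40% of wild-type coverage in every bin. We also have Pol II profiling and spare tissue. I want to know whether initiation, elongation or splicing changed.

Not yet. Faster splicing would tilt the ratio downward if all your reads were nascent. But excised introns (lariats) may stay on chromatin, and slow 5'-to-3' degradation weights their coverage toward the 3' end. This can erase the tilt. Such cancellation is unlikely in typical long mammalian introns, but that says little about maize.

1. Sequence total RNA from the same harvest without poly(A) selection. Calibrate the bins for capture efficiency, for example against genomic DNA.

2. Examine wild-type total coverage before taking ratios. A 5'-to-3' decline implies that degradation is faster than elongation, so a rising mutant/wild-type total ratio points to slower splicing. If wild-type coverage climbs, that same rising ratio points to faster splicing. Slower elongation makes the ratio fall either way, while initiation alone leaves both fractions' ratios flat.

3. Divide Pol II termination-window reads by gene-body reads. This index's fold change estimates the speed change, provided termination dwell time is constant.

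4. Fit both ratio profiles together, using replicate errors and this model:

S(x) = F × [(L − x)/v + 1/ks + f × x/kd]

Here x is bin position, L intron length, F productive initiation rate, v elongation speed, ks processing rate and kd lariat degradation speed. Set the retained fraction f to 1 for total RNA. Estimate one chromatin f for both genotypes, plus fold changes in F and ks. Vary plausible baseline rates and inspect the posteriors.

5. Fit total RNA alone and predict chromatin with f = 0. A predicted decline missing from your data suggests retention. Do this check, because existing evidence for retention is thin and indirect.

6. Compare spliced/unspliced ratios. These equal splicing rate over mRNA decay rate, so measure half-life in both genotypes.

The model assumes steady state, little termination within the intron and unchanged lariat degradation. Test whether slower degradation could also explain a rising total ratio, and trust the direction of a splicing change more than its size.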